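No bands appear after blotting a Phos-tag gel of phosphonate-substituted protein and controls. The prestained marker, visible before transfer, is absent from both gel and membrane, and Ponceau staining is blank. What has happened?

Most likely the transfer ran backwards, with either the sandwich or the leads reversed, and the proteins went into the filter paper and buffer. The marker leaving the gel shows that material moved, and the blank Ponceau shows that the membrane didn't capture it. Neither the phosphonate nor the antibody explains that, and Phos-tag retention would have left the marker in the gel.

If you still have the filter papers, look for marker colour. Colour on the paper behind the gel, away from the membrane, points to reversal. The membrane belongs between the gel and the positive electrode. Clean papers are inconclusive, since proteins can pass right through in a tank.

Colour on the paper beyond the membrane means the direction was right but binding failed. The usual cause is PVDF that wasn't activated, so wet it in methanol for 30 seconds, equilibrate it in buffer and keep it wet. Over-transfer is less likely, because it usually spares the largest marker bands. To guard against it, use a 0.2 µm membrane and fresh buffer with 10 to 20% methanol and little or no SDS.

Stain the old gel with Coomassie, as some sample may remain, but expect to rerun it. First, test the setup with marker and spare lysate on an ordinary gel, putting a membrane on each side. Whichever one picks up the marker tells you the direction. If both stay blank, try a new membrane lot and another apparatus.

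For the real repeat, soak the Phos-tag gel three times for 10 minutes in transfer buffer with 10 mM EDTA, then for 10 minutes without, to release the modified protein. A chilled wet transfer at 100 V for 60 to 90 minutes suits most mid-sized proteins. Check with Ponceau before blocking.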